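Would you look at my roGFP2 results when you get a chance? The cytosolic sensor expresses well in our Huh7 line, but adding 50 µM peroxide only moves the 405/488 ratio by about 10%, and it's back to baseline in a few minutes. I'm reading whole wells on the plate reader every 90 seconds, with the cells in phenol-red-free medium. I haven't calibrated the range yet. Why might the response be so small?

Most likely your cells are just clearing the peroxide. Huh7 cells remove it quickly, and plain roGFP2 responds indirectly through glutathione, so a small, brief response to 50 µM is plausible. Pyruvate in the medium would shrink it further, so try HBSS with glucose.

Whole-well background may also be compressing the ratio, especially at 405 nm. Subtract readings from sensor-free cells in each channel before dividing. You could be missing the peak too, so read fewer wells every 15 to 20 seconds.

Calibrate first, using 1 mM diamide and 10 mM DTT in separate wells. A severalfold range means the sensor is fine, and you can titrate peroxide from 50 to 500 µM. A narrow range points to background or filters. For low doses, roGFP2-Orp1 or HyPer7 would suit you better.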